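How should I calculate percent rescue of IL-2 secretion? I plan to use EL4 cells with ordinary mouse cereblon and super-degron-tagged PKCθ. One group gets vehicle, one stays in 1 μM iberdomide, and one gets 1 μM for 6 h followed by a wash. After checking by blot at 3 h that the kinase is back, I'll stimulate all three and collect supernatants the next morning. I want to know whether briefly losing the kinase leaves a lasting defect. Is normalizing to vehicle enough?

Your only protein check comes at 3 h after removing 1 μM iberdomide, and all your IL-2 collection comes later. In EL4 cells with wild-type cereblon, C-terminally tagged EGFP rises at 3 h after washout of 0.1 or 1 μM, then falls again at 6 h. If PKCθ does likewise, your "lasting defect" could simply be a second loss of kinase during stimulation.

About 10 nM depletes EGFP almost as fast and lets it return to roughly 70% of baseline, where it still sits at 24 h. Whether PKCθ follows suit is unknown, so settle the dose before the arithmetic.

1. Treat with vehicle, 10 nM and 1 μM for 6 h, then wash all samples identically.
2. Measure PKCθ and an untagged reference protein separately at 0, 3, 6 and 24 h after washing.
3. If 10 nM depletes enough and alone gives lasting recovery, take it. If both doses deplete and allow lasting recovery, take the one that depletes more deeply.
4. If 10 nM relapses, try 1 and 3 nM. If it depletes too little while 1 μM works, follow 30 and 100 nM through washout. These adjustments are unproven. If neither original dose depletes, try humanized I391V cereblon.
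5. Run the cytokine experiment with the chosen dose in both drug groups, and check kinase levels in parallel wells during stimulation.

Then, using IL-2 per viable cell, calculate:

Percent rescue = 100 × (washout − continuous drug) / (vehicle − continuous drug).

This is only informative if continuous drug clearly lowers secretion. A value below 100% could also reflect partial protein recovery, so report kinase abundance alongside it.

Start with the pilot, with 10 nM as your leading candidate, and interpret rescue only at a dose that keeps the kinase restored through the collection period.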